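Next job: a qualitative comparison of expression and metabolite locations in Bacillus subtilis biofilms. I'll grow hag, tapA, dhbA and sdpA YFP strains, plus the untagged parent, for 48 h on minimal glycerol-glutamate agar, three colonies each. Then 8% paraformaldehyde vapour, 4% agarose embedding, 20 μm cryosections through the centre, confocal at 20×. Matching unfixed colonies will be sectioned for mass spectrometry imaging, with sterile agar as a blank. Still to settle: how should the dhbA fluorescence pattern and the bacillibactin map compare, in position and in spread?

Your two images will come from different colonies, so I'd first consider whether colony variation could masquerade as a difference between expression and product. It would have to rival the broad pattern itself. That is unlikely for central sections of matched 48 h colonies, and your three colonies per strain should expose it. Compare zones using the agar surface and colony edge, since individual wrinkles won't align.

The backgrounds also differ. Sterile agar identifies medium peaks but doesn't reproduce ion suppression within biomass, so brightness across that boundary won't translate directly into concentration. This could shift the apparent maximum, but is unlikely to create a halo absent from the blank. Your untagged parent covers autofluorescence.

The main difference is biological. YFP stays in the cells that made it and records accumulated expression, whereas bacillibactin is secreted and has had many hours to diffuse, enough for roughly millimetres in agar.

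I'd expect the maps to overlap in position, with bacillibactin broader and smoother, extending from the dhbA-expressing region into the underlying agar and probably beyond the colony edge. Fluorescence should remain confined to cells. Include plenty of surrounding agar, keep unfixed sections frozen until dried, and look for both free and iron-bound bacillibactin.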